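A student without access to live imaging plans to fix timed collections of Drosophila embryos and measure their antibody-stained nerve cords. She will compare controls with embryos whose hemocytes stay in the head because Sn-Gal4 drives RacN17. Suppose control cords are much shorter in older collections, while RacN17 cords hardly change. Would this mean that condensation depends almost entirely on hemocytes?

1. What would the result establish? It would show that hemocytes affect condensation, but could exaggerate how much they are needed.

2. Why could it exaggerate? Hemocytes held in the head can keep secreting and signaling. Trapping them can herniate the gut and nearly stop shortening, while cords without any hemocytes still shorten somewhat.

3. What should she do next? She should stain about ten age-matched srp^AS embryos alongside each collection, verify that head and cord lack hemocytes, and compare length and damage. If these cords shorten more than the RacN17 cords, she should judge dependence from the mutants.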